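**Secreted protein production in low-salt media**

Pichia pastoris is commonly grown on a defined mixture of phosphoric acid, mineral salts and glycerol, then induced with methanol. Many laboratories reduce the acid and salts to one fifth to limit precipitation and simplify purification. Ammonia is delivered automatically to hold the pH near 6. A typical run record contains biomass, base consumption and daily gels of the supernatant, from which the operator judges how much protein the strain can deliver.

Each band on those gels represents what has been secreted minus what has been degraded. In dilute medium, degradation can begin abruptly and clear the product completely between daily samples.

The suspected cause is nitrogen shortage. Ammonium first enters as ammonia neutralizes the phosphoric acid, so a fivefold dilution lowers the reserve from about 350 to 70 mM. Later additions answer only to acidity.

The medium should therefore receive 5 to 6 g/L ammonium chloride before its pH is adjusted, even though ammonia will be pumped throughout. Prevention is essential because lost protein cannot be recovered. The cost is roughly 12 mS/cm of extra initial conductivity, so the harvest may need diafiltration before ion exchange.

This practice rests on a few protease-sensitive proteins and lacks controlled confirmation. Verify it in a pilot by following ammonium and reducing gels at intervals of a few hours from the glycerol feed onward, and harvest when intact product is greatest. Cultures above about 55 g/L dry weight, faster strains and inductions beyond a day may need more nitrogen, phosphate, potassium and magnesium.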